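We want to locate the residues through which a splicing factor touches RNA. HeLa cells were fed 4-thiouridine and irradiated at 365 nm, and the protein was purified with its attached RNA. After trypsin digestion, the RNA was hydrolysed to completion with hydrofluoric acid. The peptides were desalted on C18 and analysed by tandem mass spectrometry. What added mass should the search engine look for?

The mass follows from what each step leaves on the peptide.

1. The label, counted as a nucleoside, is C9H12N2O5S and weighs 260.0467 Da.
2. Crosslinking expels H₂S, giving 260.0467 − 33.9877 = 226.0590 Da.
3. Each surviving phosphate contributes HPO₃. A single nucleoside with n phosphates therefore adds 226.0590 + 79.9663n Da.
4. The preparation determines n.

The last step needs care when RNA is digested with nuclease P1 and the peptides are enriched on TiO₂. The enzyme's specificity predicts n = 1, yet n = 2 can be the commonest product, possibly through breakdown of crosslinked dinucleotides. Such samples need +385.9916 Da in the search alongside +306.0253 Da.

Here, however, the RNA was completely hydrolysed with hydrofluoric acid, which both cuts the backbone and strips its phosphates. Thus n = 0, and the usual nucleoside search is correct.

Enter C9H10N2O5, +226.0590 Da, as a variable modification on any residue. Allow it to fragment to the base, +94.0167 Da, and permit at least two missed cleavages because crosslinks obstruct trypsin. Filter at a 1% false discovery rate. Adding a diphosphate would only create more opportunities for false matches.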